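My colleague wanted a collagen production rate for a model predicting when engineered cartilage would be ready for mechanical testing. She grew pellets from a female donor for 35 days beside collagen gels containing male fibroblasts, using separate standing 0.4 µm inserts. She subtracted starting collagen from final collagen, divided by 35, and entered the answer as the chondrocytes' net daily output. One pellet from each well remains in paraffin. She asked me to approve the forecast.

The calculation assumes that chondrocytes made all the added collagen. Yet fibroblasts can get from a gel into an adjacent insert in roughly three weeks, wrapping its contents in cells and matrix. Her rate could include that wrapping and predict readiness too early. Support for this comes from limited microscopy, and experience varies between laboratories, so her own pellets must decide the matter.

She should probe the saved sections for the Y chromosome, paying particular attention to the outer layers. The male gel provides a positive control and unexposed pellets a negative one. Collagen I staining cannot substitute, because cultured chondrocytes can make it too.

Next, she should report the fraction of wells containing male cells in the pellet and recalculate the rate with and without them. If all are affected, these data cannot isolate chondrocyte output. Processing may also have stripped a loose coat, so any repeat should include imaging before rinsing. She could try hanging inserts and test again. I would hold the forecast until the cells' origin is checked.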